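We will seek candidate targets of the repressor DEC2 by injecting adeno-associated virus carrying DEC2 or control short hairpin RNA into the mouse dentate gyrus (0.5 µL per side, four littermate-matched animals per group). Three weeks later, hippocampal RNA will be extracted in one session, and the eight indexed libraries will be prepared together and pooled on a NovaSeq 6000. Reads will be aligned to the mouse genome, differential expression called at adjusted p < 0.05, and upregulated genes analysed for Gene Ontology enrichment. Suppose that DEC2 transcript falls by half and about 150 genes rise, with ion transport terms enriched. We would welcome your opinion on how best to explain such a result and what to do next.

The best explanation is that reducing DEC2 relieves repression of a set of hippocampal genes, including some involved in ion transport. The roughly 150 genes are a sound candidate list, likely to contain both direct targets and downstream responses, and the next step is to separate these.

The halving of DEC2 transcript shows that the knockdown worked. Because hippocampal RNA includes untransduced tissue, the reduction within infected dentate cells is probably greater. Increased expression is the expected direction for targets of a repressor, while three weeks allows ample time for secondary changes. The control hairpin accounts for the shared effects of surgery, viral infection and hairpin expression.

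A sequencing batch effect could produce a false list if processing differed systematically between groups. Here, all RNA is extracted in one session, and all eight libraries are prepared together and sequenced as one pool, so there is no separate batch to coincide with treatment. Remaining sample-to-sample noise enters the variance estimated from the four animals per group. Batch effects are therefore not a credible explanation, and there is no reason to repeat the sequencing on that account.

I would rank the ion transport genes by effect size, consistency across animals, expression in granule cells and the presence of promoter E-boxes, which DEC2 binds. Confirm the leading few by quantitative PCR in dentate tissue from new animals, using a second hairpin or a hairpin-resistant DEC2 rescue, and check the corresponding proteins. Then test direct regulation with DEC2 chromatin immunoprecipitation and promoter reporters carrying intact or mutated E-boxes. A gene that rises on knockdown, is bound by DEC2 and loses repression when its E-box is mutated would be a convincing direct target. If it encodes a channel or transporter, patch-clamp recordings from transduced granule cells would then show whether the regulation affects excitability.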